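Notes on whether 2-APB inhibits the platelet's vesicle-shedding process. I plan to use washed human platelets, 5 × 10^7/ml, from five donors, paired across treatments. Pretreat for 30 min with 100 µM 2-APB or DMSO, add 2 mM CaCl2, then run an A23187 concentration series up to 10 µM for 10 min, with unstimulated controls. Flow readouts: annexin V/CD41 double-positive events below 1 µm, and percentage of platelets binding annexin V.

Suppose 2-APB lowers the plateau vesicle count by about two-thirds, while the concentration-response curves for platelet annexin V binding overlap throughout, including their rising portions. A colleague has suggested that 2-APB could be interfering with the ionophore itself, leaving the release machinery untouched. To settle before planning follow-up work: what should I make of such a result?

Your colleague's idea makes a prediction that this design tests. If 2-APB bound A23187 or impaired its calcium transport, each dose would act like a lower one, shifting the annexin V curve to the right. Overlap at the top alone would mean little, because the percentage of positive platelets saturates. Overlap on the rising portion, where the assay is sensitive to calcium delivery, leaves little room for interference. Less available ionophore should also shift the vesicle curve sideways, with higher doses restoring release, whereas you have a lower plateau.

Shedding could need more calcium than scrambling does, so an effect confined to very high calcium isn't strictly excluded. However, it would have to remove two-thirds of release while being invisible at low ionophore doses, where a fixed 100 µM of drug is in greatest excess. That is an unlikely form of direct interference.

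The other consideration is that flow cytometry was built for cells, which scatter strongly and carry plenty of label. Vesicles do neither, so you count only the larger, brighter ones. Smaller or dimmer vesicles could therefore look like fewer vesicles. Preserved platelet annexin binding argues against a general staining failure, and a large size shift would itself mean altered shedding. This mainly limits the claim to the population you detect, and the vesicle scatter and fluorescence distributions will show whether events are sliding towards the threshold.

I'd read the result as 2-APB inhibiting release of detectable annexin V/CD41-positive vesicles by about two-thirds, with ionophore action and phosphatidylserine exposure preserved. It is reasonable to plan follow-up on steps downstream of calcium entry, such as calpain activation, cytoskeletal detachment and membrane scission. The result doesn't identify the target, so don't assume it is one of 2-APB's familiar calcium channels.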